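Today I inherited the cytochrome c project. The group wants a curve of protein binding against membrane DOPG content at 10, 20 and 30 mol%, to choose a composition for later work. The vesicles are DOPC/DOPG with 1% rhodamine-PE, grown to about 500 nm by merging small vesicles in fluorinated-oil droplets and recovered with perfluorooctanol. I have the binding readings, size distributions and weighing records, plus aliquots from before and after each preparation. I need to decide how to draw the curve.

My first concern is the horizontal axis, because the weighing records only tell me what went in. Droplet fusion and release keep DOPC and the dye roughly a third as well as DOPG. My series could really be near 25, 43 and 56%, and plotting against the labels would make the protein seem to need much less anionic lipid than it does.

I will work in this order.

1. I will look for a size peak below 200 nm, which suggests unfused material. Any affected batch gets remade with 5.4 mM lipid, 20 mM Mg²⁺ and two volumes of FC-40 containing 20 mM Krytox and 1.4% (w/w) neutral fluorosurfactant, homogenized for three minutes at about 29,000 rpm.

2. I will submit the paired aliquots for LC-MS with internal standards. This matters most. Dividing each lipid's standardized signal afterward by its signal beforehand, then by the same ratio for DOPG, gives me the relative retention rᵢ.

3. From the weighed fractions xᵢ, I will calculate product fractions as xᵢrᵢ/Σ(xⱼrⱼ) and plot the existing readings against those.

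4. To reach the requested fractions tᵢ, I will make new mixes using xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ). If one third holds, they will start near 3.6, 7.7 and 12.5% DOPG. I will bracket each value and count vesicles, since lowering DOPG can reduce yield.

5. I will measure the new products by LC-MS and compare their zeta potentials with extruded standards in the same buffer. Enrichment makes the potential more negative, but leftover Krytox or magnesium can move it too.

I must also avoid normalizing binding to rhodamine fluorescence calibrated on the starting vesicles, which would undercount DOPG about threefold.

The one-third figure rests on a single formulation, and the correction is unproven. Only compositions I have measured will go on the graph.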